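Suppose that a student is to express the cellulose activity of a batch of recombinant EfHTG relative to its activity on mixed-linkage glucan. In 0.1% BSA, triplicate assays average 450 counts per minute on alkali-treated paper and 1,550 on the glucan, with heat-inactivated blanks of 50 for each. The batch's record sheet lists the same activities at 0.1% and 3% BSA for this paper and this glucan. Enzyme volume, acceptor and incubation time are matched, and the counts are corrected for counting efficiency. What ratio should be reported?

Counts like these arise when the enzyme cuts a donor polysaccharide and joins part of it to a small radioactive acceptor. Unused acceptor is washed away, and the label remaining in the polymer measures the transfer. The heat-inactivated blank accounts for label retained without catalysis.

Ratios from such assays can mislead when cellulose activity depends on the amount of added protein. EfHTG in Pichia culture filtrate is typically much less active on paper in 0.1% BSA than at percent levels, although its soluble-donor activity changes little. A low ratio may then be misread as donor preference.

Here, the record sheet already answers that question. This batch performs equally at both concentrations on the very donors being compared, so the routine measurements can be used as they stand.

Subtract the blank from each mean, then divide the cellulose value by the soluble value:

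Ratio = (450 − 50) / (1,550 − 50) = 400 / 1,500 ≈ 0.27.

The student should report a ratio of 0.27 for alkali-treated paper relative to mixed-linkage glucan, measured in 0.1% BSA.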